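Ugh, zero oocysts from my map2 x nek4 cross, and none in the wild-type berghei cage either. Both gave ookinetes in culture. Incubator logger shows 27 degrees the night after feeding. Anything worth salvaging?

Probably not from those cages, but your lines are very unlikely to be the cause. P. berghei needs about 19 to 21 degrees, and 27 on the first night hits ookinete development when it is most sensitive. With wild type also blank, the zero says nothing against the cross. Keep the culture result, since ookinetes indicate that nek4 males fertilized map2 females, provided neither line makes them alone.

Before discarding the cages, dissect another 20 or so from each around day 10 to 12, using mercurochrome or fluorescence. If you find oocysts, hold the rest until day 21 for sporozoites, which might recover progeny but won't give meaningful transmission numbers. Otherwise, start again, as cooling won't revive them.

For the repeat, I'd do this:

1. Find out why the incubator warmed, checking for a night program, a power cut or a unit that can't cool. Log two or three nights at cage height, aiming for 20 degrees and 70 to 80% humidity, and set an alarm.
2. Book mosquitoes now. If the donor mice are still available and within their endpoints, freeze or passage their blood. Otherwise, thaw low-passage stocks.
3. Feed three to four days after infection, once you see good exflagellation in the wild type and nek4 parent. The map2 parent shouldn't exflagellate. Include wild type and, ideally, each parent alone.
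4. Move the cages to 20 degrees the day before, keep the feed itself cool, and remove unfed females afterwards.
5. Smear five to ten blood meals from the cross and wild-type cages at 20 to 24 hours and stain with Giemsa. Looking for ookinetes here can reveal a failure ten days sooner.

If wild type fails again at a steady temperature, those smears tell you where to look. No ookinetes points to the feed or gametocyte quality, while ookinetes without oocysts would make me try another mosquito batch and a recently transmitted parasite stock.

If this cross is for a barcode screen, I'd use a hap2 knockout as the female donor and pilot it through to salivary glands. Losing map2 may also impair sporozoite development, and its barcode can be low and erratic in mosquitoes despite looking normal in blood.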